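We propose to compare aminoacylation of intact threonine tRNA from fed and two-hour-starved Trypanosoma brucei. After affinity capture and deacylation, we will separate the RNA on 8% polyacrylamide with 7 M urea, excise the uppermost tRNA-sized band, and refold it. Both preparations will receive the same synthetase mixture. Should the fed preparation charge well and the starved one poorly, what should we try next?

Review. A bad enzyme batch is the natural suspect, but successful charging of the fed preparation would exclude it.

My concern is that the substrate is chosen by its height in a gel. Among close relatives, the slowest need not be the longest, since any structure that survives denaturation also affects speed. Your top slice from starved cells would contain tRNA with no CCA to accept threonine, and you might conclude that starvation inactivates intact molecules.

In this organism and gel, tailless threonine tRNA migrates above the complete form despite having three fewer nucleotides, possibly because it folds differently. Identify the slices by their 3′ ends before optimising the assay. Elute both bands separately, treat a portion of each with CCA-adding enzyme, CTP and ATP, and rerun them beside untreated portions. The upper species should drop to the mature position while the lower stays put. If so, use the untreated lower band as your intact substrate.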